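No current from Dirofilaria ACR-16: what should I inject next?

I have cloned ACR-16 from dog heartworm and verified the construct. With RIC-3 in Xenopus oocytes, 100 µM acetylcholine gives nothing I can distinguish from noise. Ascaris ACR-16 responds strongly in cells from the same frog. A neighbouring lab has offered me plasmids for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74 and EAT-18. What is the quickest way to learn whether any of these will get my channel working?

The natural first move is to inject all six and plan to subtract components once a current appears. That current may never appear, even with a useful protein in the needle. Accessory proteins that each rescue a receptor can suppress it when combined, possibly by disturbing assembly or competing for translation.

Keep ACR-16 plus RIC-3 as your baseline and Ascaris as your positive control. Make three test mixes, each adding only one of NRA-2, NRA-4 and EMC-6. Separate the two NRA proteins even though they are considered partners. The other plasmids can wait.

Use 12.5 ng of each cRNA in 50 nL, and compare 12 to 15 oocytes per mix on the same day, continuing to day three or later. Success may mean just tens of nanoamperes.

Repeat the best mix with another frog, then introduce other helpers one by one. A combination earns its place only by outperforming the best single addition. If all the singles fail, try pairs. This advice rests on few receptors, so let your own recordings settle the ranking.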